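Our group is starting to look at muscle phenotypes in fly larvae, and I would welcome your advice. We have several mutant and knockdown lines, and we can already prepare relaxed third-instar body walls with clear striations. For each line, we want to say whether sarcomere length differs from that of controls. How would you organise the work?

Build the work around comparing the same muscle at the same length. Staging alone is insufficient, because third instars differ in size and their sarcomeres lengthen as they grow. A poorly growing line can therefore become a false hit.

1. Choose controls free of Tubby. It shortens sarcomeres, which rules out TM6B siblings.
2. Settle on one muscle, VL3 for instance, and one pinning routine. Log the full fibre length beside every sarcomere measurement.
3. Graph those two quantities for each line in a small first round. Experience elsewhere is mixed, so see whether the trend holds for you.
4. Decide in advance which fibre lengths to accept for both mutant and control. Try 400–500 µm if both populate it, and prepare surplus larvae.
5. Compare animal averages from accepted fibres, confirm similar fibre lengths, and state how many you dropped.

For hypercontracted lines, show the unrestricted comparison too and weigh the larvae, since filtering may remove a true effect. Give every hit a crawling assay, as diminished muscle activity can make sarcomeres longer without the gene controlling their length directly.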